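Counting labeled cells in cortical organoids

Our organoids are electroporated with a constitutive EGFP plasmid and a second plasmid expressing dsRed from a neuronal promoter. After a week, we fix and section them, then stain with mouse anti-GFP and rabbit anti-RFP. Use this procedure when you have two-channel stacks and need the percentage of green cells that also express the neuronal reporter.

1. Before counting, put EGFP-only organoids through the entire protocol, including anti-RFP. This is the decisive control, because some rabbit anti-RFP antibodies bind EGFP and can make nearly every green cell appear double-positive. Red-only cells occur either way.
2. Process dsRed-only organoids alongside them, so you can verify detection of real signal.
3. Inspect both faint and bright EGFP-only cells for red, since faint cells alone could hide a problem.
4. If red appears, stain again without anti-RFP to locate its source. Disappearance implicates that antibody. Remaining signal suggests the secondaries, bleed-through or autofluorescence.
5. Replace a cross-reacting antibody and repeat the controls, because the substitute also needs validation. Native dsRed in sections without anti-RFP is an alternative, though it can miss dim cells.
6. Count using thresholds that reject EGFP-only cells in the red channel and retain dsRed-only cells. Only then does overlap indicate co-expression.

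Many anti-RFP antibodies are specific, and the problem's strength in sections is unknown. An antibody already validated under these conditions needs no further testing.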